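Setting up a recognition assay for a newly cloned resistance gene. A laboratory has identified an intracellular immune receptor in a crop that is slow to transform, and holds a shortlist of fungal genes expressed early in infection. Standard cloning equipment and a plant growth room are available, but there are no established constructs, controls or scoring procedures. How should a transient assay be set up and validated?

Use agroinfiltration of four to five week old Nicotiana benthamiana.

1. Clone the receptor and candidates into 35S binary vectors, with tagged and untagged versions. Make each candidate with and without its signal peptide, since either form can miss recognition. If cleavage predictors disagree or the peptide exceeds about 30 residues, add deletions of about 20 and 26, as overcutting may remove needed residues.
2. Resuspend GV3101 cultures in 10 mM MES (pH 5.6), 10 mM magnesium chloride and 150 µM acetosyringone. Infiltrate at OD600 0.3 each.
3. First confirm that a known pair, such as R3a with AVR3a KI, works, and dilute the receptor if it is autoactive.
4. Screen alongside that pair, empty vector and each partner alone.
5. Score blind from 0 (nothing) to 4 (collapse) on days two to five, using six leaves in each of three experiments. Blot negatives for expression.
6. Validate hits using a P-loop mutant receptor and virulent effector alleles.

If nothing responds, try a luciferase viability assay in crop protoplasts, which retain host partners.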